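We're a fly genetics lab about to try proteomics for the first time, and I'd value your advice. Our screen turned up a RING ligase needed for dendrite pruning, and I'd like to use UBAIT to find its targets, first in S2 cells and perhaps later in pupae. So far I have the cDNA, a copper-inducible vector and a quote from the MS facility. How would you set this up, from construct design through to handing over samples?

I'd build 3xFLAG, ligase, flexible linker, then K48R ubiquitin, ending at its native diglycine so it can attach to targets. Some baits tolerate wild-type ubiquitin, but K48R is a cheap precaution against chains that may send the bait and trapped targets to the proteasome.

- Make a matched ΔGG control, ideally also an E2-binding RING mutant, both with K48R.
- Pilot 100 to 500 µM copper sulfate overnight. Choose the lowest dose giving higher FLAG bands that depend on the diglycine.
- Grow four replicates per construct, starting around 100 million cells each.
- Lyse hot in 1% SDS with 20 mM NEM, dilute tenfold into Triton buffer and capture on anti-FLAG.
- Finish with detergent-free washes and submit frozen beads, agreeing this with the facility beforehand and mentioning the NEM.

S2 cells may lack your neuronal targets, so consider adding ecdysone. Test hits by RNAi for pruning, and check that the tagged ligase rescues before attempting pupae.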